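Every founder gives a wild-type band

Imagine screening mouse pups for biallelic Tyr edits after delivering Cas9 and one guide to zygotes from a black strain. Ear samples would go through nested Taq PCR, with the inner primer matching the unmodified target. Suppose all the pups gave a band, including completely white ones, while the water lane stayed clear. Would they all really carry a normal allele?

The likely source is amplification of the edited alleles themselves. At 1.5 mM MgCl₂, a short insertion or deletion does not reliably prevent priming, so keep the pups while you adjust the second reaction.

Prepare three reference templates from first-round products: pure wild type, a verified one-base indel near the cut, and 1% wild type in that mutant background. Use 0.5–1 ng per 25 µl.

Reduce MgCl₂ to 0.8–1.0 mM, which blocks most indels near the cut in mouse genes. Locate the narrow working range by making up magnesium-free buffer to 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM, with equal dNTPs in every tube. Higher annealing temperatures in unmodified mix can also resolve the fault. What works is not uniform between labs, so test a gradient that takes in Tm +4 °C as well.

If no setting separates the references, genotype the pups by sequencing. If one reproducibly clears the mutant lane while preserving the 1% band, retest the litter there with all three references and sequence the pups whose bands disappear.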